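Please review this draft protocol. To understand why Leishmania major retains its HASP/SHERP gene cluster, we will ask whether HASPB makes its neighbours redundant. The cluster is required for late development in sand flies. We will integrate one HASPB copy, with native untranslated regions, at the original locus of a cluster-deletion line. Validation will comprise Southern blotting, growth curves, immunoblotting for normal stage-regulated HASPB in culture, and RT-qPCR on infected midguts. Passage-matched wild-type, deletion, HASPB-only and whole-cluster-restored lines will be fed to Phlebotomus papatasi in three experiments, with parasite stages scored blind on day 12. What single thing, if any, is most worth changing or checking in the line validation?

The vulnerable outcome is a failure of HASPB alone to rescue development. That would suggest its neighbours are needed, but only if the construct supplies HASPB properly inside the fly.

Transfection, drug selection and prolonged culture can each reduce fitness in the vector. Passage matching, growth curves and the whole-cluster-restored line cover these effects reasonably well, while Southern blotting addresses misintegration and extra copies.

Integration also changes the gene's surroundings. A lone copy, presumably beside a resistance cassette, has different neighbouring RNA-processing signals from a copy within the array. In Leishmania, polyadenylation is coupled to trans-splicing of the downstream gene, so native untranslated sequences in the construct do not guarantee a native transcript. Midgut RT-qPCR would reveal a loss of RNA, but could miss a message that is present and poorly translated. Rescue by the whole cluster would not exclude this, since that construct restores much of the original context.

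The immunoblot appears to close the gap, but it uses cultured parasites. Culture medium supplies its own differentiation cues, and stationary phase does not reproduce the conditions of the midgut. Because Leishmania regulates expression largely after transcription, including through translation and protein turnover, normal protein in culture and normal RNA in flies can coexist with inadequate protein in flies. The line could therefore pass every listed test and still fail for lack of HASPB, with the failure wrongly attributed to the missing neighbours.

The most valuable addition is to measure HASPB protein in parasites taken from infected midguts, using immunofluorescence with the deletion line as the negative control. The comparison with wild-type and whole-cluster-restored parasites should be between matching morphological stages, including those just before any arrest, so that a shortage of late forms is not mistaken for defective expression. Without that evidence, failed rescue would remain ambiguous about redundancy.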